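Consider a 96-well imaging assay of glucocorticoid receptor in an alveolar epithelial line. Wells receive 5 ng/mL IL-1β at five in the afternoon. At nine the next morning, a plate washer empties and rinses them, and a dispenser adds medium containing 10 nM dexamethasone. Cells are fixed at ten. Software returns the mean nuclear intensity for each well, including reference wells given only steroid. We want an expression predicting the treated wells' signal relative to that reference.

Each intensity results from two successive media. Let p equal 1 if IL-1β was present overnight, and c equal 1 if it was present during the challenge, with each otherwise 0. Define Y as 100 × nuclear intensity / steroid-only nuclear intensity. The four possible means can always be written as

Y(p,c) = 100 + ap + bc + dpc.

Subtracting isolates the interaction:

d = [Y(1,1) − Y(1,0)] − [Y(0,1) − Y(0,0)].

Inhibition appears to require prior exposure and ongoing signaling together. Thus a and b are near zero, while d is roughly −30, meaning more than additive inhibition.

The plate washer sets c to 0, which eliminates the only large term. We therefore predict Y(1,0) ≈ 100. Predicting 70 silently assumes c = 1, which requires dispensing IL-1β again with the steroid.

Estimating d takes all four arms, washed identically and repeated in independent experiments, with vehicle and cytokine-only controls. Run them before trusting these approximate coefficients, which rest on one line and one washout schedule. In particular, a could be slightly negative.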